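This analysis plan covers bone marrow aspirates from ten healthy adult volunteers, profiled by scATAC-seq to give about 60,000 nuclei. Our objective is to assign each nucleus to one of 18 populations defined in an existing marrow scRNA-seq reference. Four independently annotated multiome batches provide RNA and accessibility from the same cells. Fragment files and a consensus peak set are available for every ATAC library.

**Primary input.** Accessibility will be represented as gene activity, with the multiome serving as a bridge. We expect this decision to affect accuracy more than the choice between partial least squares (PLS) and Seurat. Consensus peaks would retain distal enhancers, but they are detected so sporadically per nucleus that gene-level pooling is likely to remove more noise than signal.

**Preparation.** Fragments will be counted from 2 kb upstream of each gene through its end. Bridge and volunteer data will share gene definitions and normalization, producing Z_bridge and Z_query.

**Transfer.**

1. Reference identities will form an 18-column matrix Y, coded +1 for membership and −1 otherwise.
2. PLS on normalized expression will estimate B in Y ≈ X_ref B. Cross-validation will adjust the component count from an initial 18.
3. The bridge's RNA predictions, X_bridge B, will be rescaled and retained as continuous scores S.
4. Another PLS fit will estimate C in S ≈ Z_bridge C.
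5. Each nucleus will receive the population with the greatest rescaled value in Z_query C. Negative values will be zeroed before any clustering.

**Validation.** Reference and multiome annotations will be collapsed to shared categories. Each batch will take a turn as the bridge, with the other three predicted from accessibility alone. We will calculate balanced error by finding the proportion misclassified in each category and averaging those proportions. The same procedure will be run on peaks and on alternative normalizations, and the lowest error will determine the final pipeline.

**Limitations.** Existing support is confined to healthy marrow and is firmest for broad types, so fine labels will be provisional. Sparsity is a plausible but untested explanation. Peaks may do better with greater depth, improved selection or populations separated chiefly by enhancers, and we will retain them for analysing individual regulatory elements.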